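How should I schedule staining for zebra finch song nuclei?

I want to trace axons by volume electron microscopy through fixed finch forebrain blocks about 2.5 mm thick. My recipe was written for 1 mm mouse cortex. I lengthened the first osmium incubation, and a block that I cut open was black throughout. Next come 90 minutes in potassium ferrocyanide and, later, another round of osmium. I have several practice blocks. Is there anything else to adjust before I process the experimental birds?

Your ferrocyanide comes as a separate bath, and its 90 minutes were chosen for much thinner tissue. The black centre shows that osmium arrived, but says nothing about this next step. Ferrocyanide can draw osmium back out, beginning at the exposed faces. Stop early and the inside and outside may stain differently. Continue for a very long time at room temperature and the block can fall apart. Multiplying by the square of the thickness, as one does for osmium, cannot tell you where the useful window lies.

For orientation, 2 mm brain blocks can stain very well with 17–22 hours at room temperature and more osmium afterwards. However, some labs encounter damage past about 12 hours, for unknown reasons. The evidence on washout is limited and comes from mice, so check it in your birds.

Should a validated protocol exist for comparable finch blocks, follow it from beginning to end. Failing that, osmicate your practice blocks to the centre as before. Move them into buffered 2.5% potassium ferrocyanide at room temperature, and withdraw them at intervals such as 90 minutes and 6, 12, 18 and 24 hours. Hold everything afterwards constant, especially the second osmium.

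If you can borrow an X-ray system, immobilise one block in a sealed vial of the bath and image it roughly once a minute. After correcting for illumination and solution background, graph absorption against depth and time. Log block height too, since a 2% contraction along every axis makes tissue about 6% denser by itself.

Let electron micrographs of the periphery and middle decide, because X-rays do not establish membrane contrast. Indistinct membranes in the middle call for longer. A bleached border, light halos around vessels or a friable surface call for less. Take the briefest bath that lets you follow axons wherever you need to trace them.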